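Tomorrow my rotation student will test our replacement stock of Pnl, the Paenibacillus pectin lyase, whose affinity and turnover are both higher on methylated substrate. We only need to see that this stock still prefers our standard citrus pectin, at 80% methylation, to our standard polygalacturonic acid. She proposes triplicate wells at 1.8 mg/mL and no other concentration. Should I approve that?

The useful detail is that turnover favors methylated pectin along with affinity. Plentiful substrate can mask a preference when Km differs and Vmax barely does, as happens with some pectate lyases. Pnl keeps its advantage even at saturation, so a concentration series would not change this decision.

Have her add equal enzyme to both substrates in your normal buffer, measure initial slopes at 235 nm and subtract enzyme-free controls. Approve the run at 1.8 mg/mL, and release the stock if the citrus pectin is clearly faster.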